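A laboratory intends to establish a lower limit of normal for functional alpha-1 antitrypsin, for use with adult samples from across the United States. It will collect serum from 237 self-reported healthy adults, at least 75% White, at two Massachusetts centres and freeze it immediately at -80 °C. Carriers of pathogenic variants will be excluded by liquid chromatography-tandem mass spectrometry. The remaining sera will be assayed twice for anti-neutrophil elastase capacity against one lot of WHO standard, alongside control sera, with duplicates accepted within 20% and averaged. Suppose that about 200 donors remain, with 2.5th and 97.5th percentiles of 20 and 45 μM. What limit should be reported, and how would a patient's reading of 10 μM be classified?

Your donors differ from the national population in location and ancestry, so I first considered whether the interval would transfer. The main ancestry-related influence on antitrypsin is the frequency of deficiency alleles, and you exclude those carriers. Remaining differences in smoking, oestrogen use or mild inflammation might move the limit by roughly a few μM, whereas it would have to halve to reclassify this patient.

The WHO standard is also purified protein, while serum contains other elastase inhibitors, notably alpha-2 macroglobulin. Antitrypsin dominates on a molar basis, however, and donors and patients share the matrix and calibration. A proportional calibration error cancels, and any background inhibition would tend to raise a deficient patient's result. Likewise, duplicates agreeing within 20% leave far too little imprecision to explain a twofold gap.

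Report 20 μM as the lower limit of normal for this assay, with a 90% confidence interval, since about 200 donors is adequate for a nonparametric 2.5th percentile. A properly handled sample reading 10 μM is clearly below normal, at half the limit, and is consistent with functional alpha-1 antitrypsin deficiency. Follow it with antigen measurement and genotyping or phenotyping to establish the cause.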